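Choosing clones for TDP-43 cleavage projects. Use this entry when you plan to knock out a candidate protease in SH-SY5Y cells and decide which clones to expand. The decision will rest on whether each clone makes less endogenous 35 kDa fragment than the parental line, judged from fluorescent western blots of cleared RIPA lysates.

1. Start with Abcam ab57105, because it shows the faint fragment. Proteintech 10782-2-AP can miss it despite clear full-length signal, making any clone look fragment-free.
2. Compare both on duplicate parental, clone and TDP-43 knockdown lanes, because evidence is limited and results differ among labs.
3. View the blots overexposed, since the band is weak. It must fall with knockdown and be strong enough in parental lanes to measure a decrease.
4. Choose clones with an antibody that passes. If neither does, record "undetected", never "absent", and postpone selection.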